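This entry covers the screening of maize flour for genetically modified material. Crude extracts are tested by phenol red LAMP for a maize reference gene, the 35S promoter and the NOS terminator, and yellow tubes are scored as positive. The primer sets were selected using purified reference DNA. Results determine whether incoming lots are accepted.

Validate each target in flour before trusting a pink tube, because amplification can occur without enough acidification to change the dye.

1. Spike target-free flour with decreasing amounts of modified reference flour, in replicate, and extract normally. Purified DNA can conceal one primer set's weakness.
2. Compare colour with a gel of those reactions and qPCR of the extracts. A ladder from a pink tube exposes a readout failure.
3. Confirm negatives by qPCR for targets that lag or remain unvalidated. A yellow maize reference tube cannot vouch for other primers.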